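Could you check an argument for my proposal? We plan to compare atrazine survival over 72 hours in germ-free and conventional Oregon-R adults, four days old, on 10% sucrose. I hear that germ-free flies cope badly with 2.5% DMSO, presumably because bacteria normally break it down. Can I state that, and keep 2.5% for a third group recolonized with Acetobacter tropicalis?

No, on both counts. In this system, 2.5% DMSO kills germ-free flies at a significant rate and spares conventional ones, but the cause is unsettled. Missing microbes might be responsible, as might embryo bleaching or different rearing. It is also unproven that recolonization restores tolerance.

State only the sensitivity, and build all three groups around 0.25% DMSO, using 400× stocks. Beforehand, run each group for 72 hours at 0%, 0.25% and 2.5%, with three vials apiece. Confirm good survival without solvent, then give everyone one level that the frailest group tolerates.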